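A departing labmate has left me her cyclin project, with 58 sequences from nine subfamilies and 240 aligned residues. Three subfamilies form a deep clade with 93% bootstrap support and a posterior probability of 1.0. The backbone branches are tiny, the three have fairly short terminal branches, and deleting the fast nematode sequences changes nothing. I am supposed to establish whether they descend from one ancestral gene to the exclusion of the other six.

Her deletion shows that the nematodes are not responsible. But the other six subfamilies could still attract each other, leaving these three together through residues they simply kept. Branches only about twice as long might suffice on such a backbone. Could I pick out her clade knowing only how little each sequence has changed?

I will start with a chi-square test of each sequence's composition against the average, although passing says nothing about rates. Next I will score unique substitutions at positions identical in all but one or two sequences, counting two in a column only when clearly independent.

For a second ranking, I will generate 100 random sequences of 240 residues at average amino acid frequencies. Each gets its own parsimony analysis with the real data and 20 random addition orders. I will log attachments to both tips and stems, since random sequences favor divergent branches.

The essential part is peeling away anything that collects at least 5% and starting again, as the nematodes probably overshadow moderately fast cyclins. I expect around four rounds, switching to ranks when chance attachment nears 5%.

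Close relatives disguise each other's divergence, so I will then rerun both measures with the slowest member of each remaining subfamily. Here I will count only single unique substitutions, retaining a few outside sequences to identify conserved positions. I will also refit likelihood branch lengths, compare terminals with internodes, and map which subfamilies retain known docking surfaces, since common constraints can mimic kinship.

If the three remain slowest, especially with the next slowest as their sister, or if function predicts them, I will call the clade indistinguishable from artifact. If they are locally fastest, I will suspect long-branch attraction. Otherwise, I can accept it provisionally after model and sampling checks.

This approach rests on thin evidence and cannot disprove a clade, so I will compare intron positions and indels either way.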